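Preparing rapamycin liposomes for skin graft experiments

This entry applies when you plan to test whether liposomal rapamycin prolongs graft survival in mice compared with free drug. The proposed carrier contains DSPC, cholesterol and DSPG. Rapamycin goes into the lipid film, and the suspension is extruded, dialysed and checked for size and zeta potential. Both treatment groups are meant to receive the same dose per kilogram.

1. Measure rapamycin in every finished batch before calculating injections. Film-loaded calcitriol in this type of carrier is only about 2% retained, despite acceptable size and charge. Rapamycin may behave differently, but those checks cannot establish its dose.
2. Calculate loading as 100 × dialysed concentration ÷ concentration before extrusion. Use solvent-disrupted samples and an HPLC method validated for rapamycin, so that membrane-bound drug is counted.
3. Assay lipid as well, because a weak stock may require more lipid or volume than a mouse can receive. Keep batches that meet both limits.
4. If a batch fails, try DOPC instead of DSPC and measure again. That exchange brings calcitriol retention to about 60% with little effect on size or zeta potential, which makes it a reasonable candidate for rapamycin. Confirm drug activity after changing lipids.
5. Include lipid-matched empty liposomes alongside free drug, since the carrier could affect rejection.
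6. Reassay stored material after removing any released drug. Release a batch for grafted mice once its measured content supports the full dose, and set injection volumes from that value.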